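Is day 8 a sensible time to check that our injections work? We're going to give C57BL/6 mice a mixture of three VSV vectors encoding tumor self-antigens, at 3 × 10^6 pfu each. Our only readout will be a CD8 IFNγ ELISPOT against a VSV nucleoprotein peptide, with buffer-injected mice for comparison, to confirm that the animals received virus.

Yes, day 8 suits that purpose. You would wait until about day 30 if you were accepting or rejecting the tumor antigens, since anti-tumor CD8 responses at pooled doses can take weeks to become detectable. Your peptide comes from the virus itself, however, and the acute antiviral response is strong at about a week. Any later rise in tumor reactivity has no bearing on whether the mice were dosed.

Harvest on day 8, subtract unstimulated wells, and take a nucleoprotein response clearly above the buffer group as confirmation of delivery.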